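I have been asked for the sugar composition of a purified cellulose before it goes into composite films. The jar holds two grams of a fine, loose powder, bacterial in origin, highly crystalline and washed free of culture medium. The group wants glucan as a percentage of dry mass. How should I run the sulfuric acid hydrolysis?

I will be relying on a liquid to get right through a solid, and any part left dry or unswollen would escape measurement. Some coarse, agglomerated microcrystalline grades lose glucose this way, probably because acid creeps so slowly into their packed interiors.

But that calls for dense granules, and crystallinity alone is a poor guide. Mine is fine bacterial cellulose, a material for which the customary hour suffices.

I will swell dried 5 mg triplicates in 50 µL of 72% acid for one hour at room temperature. Then I will add 1.45 mL of water, autoclave for an hour at 121 °C with recovery standards, and calculate glucan using the anhydro factor of 0.90.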